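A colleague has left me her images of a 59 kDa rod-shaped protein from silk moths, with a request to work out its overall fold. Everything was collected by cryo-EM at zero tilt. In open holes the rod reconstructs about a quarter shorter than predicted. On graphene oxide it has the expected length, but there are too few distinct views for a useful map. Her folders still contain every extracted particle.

Are all those open-hole rods really short? Rare full-length ones could be buried under the common classes, facing ways that graphene oxide never allows. To expose them, I'll start from every open-hole particle, drop the abundant short classes, and divide the remainder into more 2D classes over several rounds. That seems more reliable than 3D sorting, though the evidence is slim. Full-length classes with secondary structure get pooled with the graphene oxide set once I've confirmed that they fill its angular gaps. If they don't, I'll pilot a 30–35° tilt, which weakens signal and doesn't always work, but can help at this size.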